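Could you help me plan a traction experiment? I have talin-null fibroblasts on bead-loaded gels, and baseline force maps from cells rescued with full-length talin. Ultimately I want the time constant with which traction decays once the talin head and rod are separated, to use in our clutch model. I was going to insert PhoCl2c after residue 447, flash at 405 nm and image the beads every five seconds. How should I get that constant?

Change the switch first, or your constant may describe slow disconnection. Tension cannot be assumed to release PhoCl2c quickly, even under intense light.

Coexpress head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod, split at 447. This noncovalent pair holds talin-scale loads for roughly one to three minutes in darkness, and V416L rebinds slowly, which makes disruption reliable. Confirm dark rescue, then pulse repeatedly at 458 nm, starting near 3 mW/cm². Image everything, including beads, at 514 or 561 nm. Time the separation of the colors, and trust the fitted constant only if separation is clearly faster.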